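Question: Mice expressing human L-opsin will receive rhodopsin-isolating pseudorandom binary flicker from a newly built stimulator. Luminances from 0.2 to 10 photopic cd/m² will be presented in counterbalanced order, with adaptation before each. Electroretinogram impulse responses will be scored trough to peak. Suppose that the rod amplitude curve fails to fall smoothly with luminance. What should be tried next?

Model answer: Drift under anaesthesia is the obvious suspect, but counterbalancing spreads it across levels.

More telling is that the scoring takes the signal's orientation for granted. Wherever a response can reverse, such a method measures different components on either side of the reversal and joins them into one misleading curve.

With white noise stimulation, these mice can give an inverted, nearly full-sized cone-like response at about 2.5 to 10 cd/m². Scored as rod activity, it would inflate the curve's bright end. Since laboratories report mixed results and this stimulus differs, that is only a suspicion.

To test it, record rhodopsin and L-opsin responses twice per level, with a steady-background noise control. Cross-correlate against pigment excitation, because individual LEDs may run in counterphase. Before picking peaks, compare shapes: an inverted trace should match that level's negated L-opsin response better than the dimmest rod response. Present those levels separately, and rebuild the amplitude and latency curves from rod-shaped traces only.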